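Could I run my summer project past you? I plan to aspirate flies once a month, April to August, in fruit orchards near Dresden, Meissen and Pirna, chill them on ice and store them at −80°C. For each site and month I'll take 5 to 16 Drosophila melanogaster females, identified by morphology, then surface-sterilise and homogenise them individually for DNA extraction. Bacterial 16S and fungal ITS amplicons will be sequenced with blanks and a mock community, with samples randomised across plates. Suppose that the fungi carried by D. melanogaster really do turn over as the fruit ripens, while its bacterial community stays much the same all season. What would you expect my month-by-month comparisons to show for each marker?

The first thing I'd examine is which flies end up in your tubes. Morphological identification of this species group rests mainly on male genitalia, and your females lack that character. Female D. simulans look very like D. melanogaster, so a few could slip in, particularly late in the summer.

To create a false seasonal pattern, though, they would have to become a substantial share of the catch and carry distinctly different microbes. Around Dresden, I would expect D. melanogaster to predominate over most of your window, since D. simulans tolerates cold winters poorly and tends to build up late. Both also acquire their gut bacteria and yeasts largely from the same fruit, so host differences should be small beside the variation among individual flies. Some misidentification is plausible, but it is unlikely to invent or erase your trend. A species-diagnostic PCR on the DNA you already have would settle it cheaply.

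The other consideration is that standard 16S profiling was developed on material in which most templates belong to the community of interest. Whole females may carry enough Wolbachia to take most of the reads, and infection varies among flies and between these species. Remove those reads before calculating proportions and check the remaining depth. At ordinary sequencing depths, this should mainly cost precision in heavily infected flies, without creating a seasonal shift in the other bacteria.

I would expect your comparisons to reflect the pattern you propose. ITS profiles should shift with month as the fruit ripens, with early and late samples differing most, while non-Wolbachia 16S profiles should overlap broadly across months despite considerable fly-to-fly scatter. Neighbouring months may be hard to separate where you have only five flies, most likely in spring, so look for the same overall fungal trend at all three sites.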